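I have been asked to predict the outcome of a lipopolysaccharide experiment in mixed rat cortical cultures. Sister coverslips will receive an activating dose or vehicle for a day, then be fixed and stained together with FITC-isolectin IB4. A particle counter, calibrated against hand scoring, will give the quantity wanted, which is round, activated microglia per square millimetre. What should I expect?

The obvious worry is variation between staining batches, but these coverslips all share one batch.

I am more interested in the fact that one probe faces a population with two forms. A probe that sees only one makes any sum of the two come out low. In these cultures IB4 can leave ramified microglia barely distinguishable from the astrocyte layer, and that may well happen here. But I haven't been asked for a sum. Ramified cells would be excluded even if I could see them perfectly, and any that round up ought to enter my count.

A total would require Iba1 or CD11b, whereas the round subset is just what IB4 suits. I expect a rise, perhaps two- to fourfold. I'll use the lectin as planned, hold the threshold and size limits constant over ten random fields per culture, and report round-cell density.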